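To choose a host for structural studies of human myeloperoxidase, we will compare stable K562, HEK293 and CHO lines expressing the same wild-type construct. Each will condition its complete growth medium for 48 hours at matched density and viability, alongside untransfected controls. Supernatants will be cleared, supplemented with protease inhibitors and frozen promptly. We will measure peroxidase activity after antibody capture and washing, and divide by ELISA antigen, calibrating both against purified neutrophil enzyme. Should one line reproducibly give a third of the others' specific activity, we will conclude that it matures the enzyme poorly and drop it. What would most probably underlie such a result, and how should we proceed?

Low activity per unit antigen could mean poor haem incorporation, since an ELISA can count inactive protein. Incomplete proteolytic processing is less persuasive, because secreted recombinant myeloperoxidase is largely the proform, which is already active. Capture and washing should remove most reversible inhibitors, untransfected controls cover endogenous peroxidases, and matched viability makes unequal leakage of immature protein less likely.

But the enzyme spends up to 48 hours in a living culture before any protective handling begins. Cells and medium components generate hydrogen peroxide, and chloride is abundant. Myeloperoxidase can therefore turn over during collection, and turnover can irreversibly damage its haem while leaving the protein recognizable by antibodies. Washing, protease inhibitors and freezing would not undo that, and the neutrophil standard never experiences it.

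Would exposure differ among hosts? Each line produces and removes peroxide at its own rate, and each is in its own growth medium. Standard RPMI, commonly used for K562, lacks the peroxide scavenger pyruvate, whereas F12 and many DMEM formulations contain it. Serum offers some protection, but I cannot assume it equalizes them. A reproducible threefold gap could thus arise from equally well made enzyme.

I lean towards inactivation after secretion, driven by that culture's medium and cells, although poor haem loading remains a serious alternative. Before dropping the line, I would add purified enzyme to untransfected cultures of all three hosts and compare its specific activity at zero and 48 hours. I would also repeat the host comparison with a collection of a few hours in one common medium containing catalase. If the added enzyme decays preferentially in the suspect culture, or the gap closes, I would keep the line and change the collection conditions. If the added enzyme survives and the gap persists, dropping it for poor maturation is reasonable.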